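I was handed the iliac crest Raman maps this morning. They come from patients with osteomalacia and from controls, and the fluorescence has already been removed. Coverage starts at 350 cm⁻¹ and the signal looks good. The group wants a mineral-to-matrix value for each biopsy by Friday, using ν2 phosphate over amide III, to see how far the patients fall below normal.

A quick integral would make the patients' bone look better mineralised than it is. Their tissue is rich in matrix, and matrix has a shoulder around 393 cm⁻¹ that I would be booking as apatite. I cannot put the baseline foot at 380–410 cm⁻¹ either, because that slices off phosphate. Tightening the window still lets organic signal through.

So the shoulder needs its own peak. I'll take 375–500 cm⁻¹, levelling it if necessary between 370–378 and 495–505 cm⁻¹. The grand mean gets five non-negative Gaussians: an organic one held near 392 cm⁻¹, plus phosphate seeded at 420, 430, 450 and 460 cm⁻¹ with restricted widths. Then I'll carry those shapes to each pixel, allowing little change except in height.

My numerator is just the four phosphate areas added together, each 1.0645 × height × full width at half maximum.

Before sending anything, I want flat residuals across the shoulder, the same totals from different seeds, and an organic map that resembles the amide III map.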